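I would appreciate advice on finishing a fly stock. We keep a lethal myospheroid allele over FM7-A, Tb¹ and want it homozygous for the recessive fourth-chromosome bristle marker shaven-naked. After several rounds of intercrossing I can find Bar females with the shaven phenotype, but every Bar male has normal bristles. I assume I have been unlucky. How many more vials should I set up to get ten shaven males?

This pattern arises when a balancer male's survival depends on which fourth chromosomes he inherits. In FM7-A, the X tip and rDNA have been translocated onto an unmarked fourth, called Ts(4). The Bar, Tubby remainder is Ts(1). A shaven homozygote has no Ts(4), so a female survives on the tip of her other X, while a Ts(1)/Y male dies. Extra vials will not restore the Mendelian class you expected.

Change the balancer first. Cross your lethal-bearing virgins to fluorescent FM7c males and keep the fluorescent, non-Tubby daughters, which carry myospheroid over FM7c. Some may still harbor Ts(4). Bring in shaven, intercross, and found the stock with homozygotes of both sexes, thereby excluding that piece.

Alongside this, test the new balancer. Mate females carrying it to shaven males, then mate their balancer daughters to shaven males again. Roughly half the balancer sons should be shaven, compared with essentially none for FM7-A.

Should you need to retain FM7-A, introduce Dp(1;f)1187, a free duplication that rescues the males by providing the missing tip.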